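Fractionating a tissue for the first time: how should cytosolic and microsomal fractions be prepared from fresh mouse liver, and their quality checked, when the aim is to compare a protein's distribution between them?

Use detergent-free differential centrifugation, keeping everything at 4°C.

- Perfuse or thoroughly rinse the liver with cold saline. Mince 0.5 g into 4.5 ml of 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and protease inhibitors.
- Homogenize with five to eight strokes of a Teflon-glass homogenizer, and save some homogenate.
- Spin at 1,000 g for 10 minutes, then spin the supernatant at 10,000 g for 15 minutes. Keep both pellets, since they contain substantial ER.
- Spin that supernatant at 100,000 g for an hour. Collect the cytosol from beneath the floating fat.
- Resuspend the microsomes, leaving the glassy glycogen behind, respin, and take up in a recorded volume. Washing with 150 mM KCl removes adsorbed cytosol, but use sucrose buffer if your protein may be loosely bound.

Blot every fraction for LDH or GAPDH (cytosol), calnexin (ER membrane), PDI (ER lumen) and COX IV (mitochondria). Homogenization releases some luminal protein, so a luminal target only counts as cytosolic if it clearly exceeds PDI leakage.

Load equal tissue equivalents, because equal protein overrepresents microsomes, and check that the fractions roughly add up to the homogenate. Use at least three mice with matched feeding and harvest times. Rabbit primaries avoid interference from mouse IgG.

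Without an ultracentrifuge, you can pellet microsomes with 8 mM calcium chloride (omit EDTA) at about 25,000 g, though calcium can redistribute proteins.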